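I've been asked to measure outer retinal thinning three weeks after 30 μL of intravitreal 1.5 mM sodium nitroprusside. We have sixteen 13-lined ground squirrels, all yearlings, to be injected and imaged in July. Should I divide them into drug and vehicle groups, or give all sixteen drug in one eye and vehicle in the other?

The obvious objection to separate groups is variation with age and hibernation state, but these are all yearlings in midsummer.

What bothers me more is that pairing puts my control inside a treated animal. That works only while the effect stays local, since any injury common to both sides gets subtracted away. If my vehicle eyes thin, I'll underrate the drug, and if they thin as much as the treated eyes, I'll call it harmless.

At this dose, nitroprusside can indeed damage a ground squirrel's opposite eye, sometimes about as badly. The evidence is sparse and there's no known mechanism or correction factor, so I'll take separate groups.

I'll randomize ten animals to drug in one eye and vehicle in the other, allowing for nonresponders, and six to vehicle in both. Every eye gets a volume scan beforehand, and its day 21 loss is 1 − follow-up/baseline thickness. The drug effect is mean loss in drug eyes minus mean loss in control animals. I'll test the fellow eyes against those same controls as a second outcome.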